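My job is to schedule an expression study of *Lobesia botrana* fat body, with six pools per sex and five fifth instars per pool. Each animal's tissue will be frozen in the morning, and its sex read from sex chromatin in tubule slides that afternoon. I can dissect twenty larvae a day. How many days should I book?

The arithmetic depends on the labels, and one label will come purely from not seeing something. If development can hide that feature, the negative group fills too quickly, and with the wrong members.

Here I would seem short of females while putting some into male pools. Sex differences would be diluted, and female-specific transcripts could appear to be expressed in males. Extra replicates would just repeat the mixture.

In this moth, the W body is clear in third instars but tiny or absent in large fifth-instar nuclei, so a well-stained negative can't qualify an animal for a male pool. Since I need late larvae, I'll identify testes or ovaries at dissection and pool only confirmed animals. Sixty larvae would take three days at best. I'll book five, allowing for gonad checks and uneven numbers, and continue until I have thirty of each sex.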